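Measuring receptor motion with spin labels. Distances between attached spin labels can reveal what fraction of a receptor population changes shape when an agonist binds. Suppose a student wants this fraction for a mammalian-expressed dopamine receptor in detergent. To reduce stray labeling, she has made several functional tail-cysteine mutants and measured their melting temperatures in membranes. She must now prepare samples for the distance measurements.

Inactivated receptor would distort that fraction, so construct choice comes first. Membrane rankings can invert after purification, although how often is unknown. A mutant missing palmitate may turn fragile, while an early melter may rival wild type. She should therefore purify every candidate and wild type into the same final detergent mixture, heat them, and rank them by remaining over initial activity, both corrected for background. She should also map palmitate by tandem mass spectrometry (+238.23 Da on cysteine, without reduction or alkylation), retain that residue, and verify that activity survives the whole labeling procedure.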